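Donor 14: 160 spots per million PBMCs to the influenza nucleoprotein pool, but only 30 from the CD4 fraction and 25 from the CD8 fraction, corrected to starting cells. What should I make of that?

The fractions add up to 55 of 160 spots, so about two thirds of the response has gone missing. That most likely reflects the separation, and I wouldn't infer a CD4 to CD8 ratio from it yet.

Check the raw counts first. At 250,000 starting cells per well, these figures would mean 40 spots for PBMCs and only six to eight for each fraction, where background subtraction matters greatly. If the gap exceeds your replicate scatter, consider these causes in order.

1. The fractions lack presenting cells. This is likeliest if they are purified subsets, and it hurts CD4 responses most. Bead-captured CD4 cells can lose much of their response, whereas captured CD8 cells tend to keep theirs given enough peptide, probably by presenting it to each other. Use CD8-depleted PBMCs as the CD4 fraction, or add 20,000 to 50,000 autologous monocytes per well.

2. Cells were lost during separation. A correction that assumes complete recovery will understate the response. Count and stain every fraction, including the leftover cells, and adjust the bead ratio or washes if recovery is poor.

3. Handling or attached beads impaired the cells. Lower viability or weaker mitogen responses would support this. Rest thawed cells before separating them, or use negative selection.

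4. Some PBMC spots came from other cells. NK cells can make IFN-γ in response to cytokines from activated T cells, and those spots disappear on purification. In that case the PBMC count overstates the T cell frequency.

Repeat in triplicate with whole PBMCs, each fraction with and without monocytes, monocytes alone, and all fractions recombined in their original proportions. Give each its own unstimulated control. Rescue by monocytes points to presentation. Rescue only by full recombination suggests cooperation between subsets or responders in the leftover fraction, while no rescue points to loss or damage.

If cells are scarce, do one anti-CD8 separation and compare the unbound cells and the bead-bound CD8 cells with a mock-depleted sample instead. If those still don't add up, check the bound cells against CD4-depleted PBMCs, since beads and peptides vary. Intracellular cytokine staining can identify the producers directly, but 160 per million is near its practical limit. For now, report donor 14 as responding to nucleoprotein, with the subset unresolved.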